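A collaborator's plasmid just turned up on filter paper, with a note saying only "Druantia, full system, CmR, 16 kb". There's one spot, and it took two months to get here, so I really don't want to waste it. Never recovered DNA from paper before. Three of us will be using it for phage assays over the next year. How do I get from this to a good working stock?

Elute half the spot, transform it, and freeze a sequenced clone. Keep the other half dry as insurance, and email for the map, any induction requirements and a strain in which it stays intact and protects.

1. Cut out the half with a clean blade and soak it in 30 to 50 µL of 10 mM Tris, pH 8, for 30 minutes. Flick rather than vortex, spin, and collect the liquid.
2. Electroporate 1 to 2 µL into that strain (or your assay host if they can't say), and the same into commercial DH10B or similar, since 16 kb transforms inefficiently. Use both because a cloning strain can select for broken copies of a defence operon, though Druantia may be fine. High-efficiency chemical cells with 5 µL are the next best option. Include a known plasmid as a control, and freeze the remaining eluate.
3. Recover in SOC for 90 minutes, then plate everything on 15 to 25 µg/mL chloramphenicol. Allow up to two days at 30°C.
4. Grow four colonies per host, including small ones, because fast growers may carry deletions. Freeze some of each culture in 20% glycerol at -80°C, and miniprep the rest for whole-plasmid sequencing. If clones carry different inactivating changes, switch hosts before screening more.
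5. Move a correct plasmid into your assay host if needed, and confirm protection against a matching empty vector.
6. Store a master stock in a host that keeps it intact, spare DNA and a working vial for each person. Streak afresh weekly rather than passaging.

If only the control gives colonies, ethanol-precipitate the eluate with glycogen into 5 µL and retry before touching the second half.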